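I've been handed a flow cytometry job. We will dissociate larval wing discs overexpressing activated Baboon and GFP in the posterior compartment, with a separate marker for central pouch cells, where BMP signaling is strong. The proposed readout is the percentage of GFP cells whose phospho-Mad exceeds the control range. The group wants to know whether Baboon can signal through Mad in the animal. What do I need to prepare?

That gate can only register an increase. Activated Baboon raises phospho-Mad in cultured cells with surplus Mad, but it abolishes the pouch gradient. I could end up reporting "no response" for cells that had lost their normal signal.

I need whole intensity distributions, with prompt fixation to preserve phosphorylation. Within the central pouch gate, I'll divide the background-corrected median of GFP-positive cells by that of GFP-negative cells. Driver-plus-GFP discs processed alongside will give the baseline ratio, and Thickveins knockdown will show whether the cytometer resolves a real loss. A drop from baseline counts as inhibition.

That still leaves whether Baboon can make phospho-Mad. Its favored substrate, dSmad2, holds that activity back, so I need dSmad2 RNAi alone and with Baboon. I expect a broad gain only in the combination. A further sample adding Thickveins RNAi should stay bright, confirming that the gain doesn't need that receptor.

I'll replace the threshold with the ratio and request all six genotypes before booking the instrument.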